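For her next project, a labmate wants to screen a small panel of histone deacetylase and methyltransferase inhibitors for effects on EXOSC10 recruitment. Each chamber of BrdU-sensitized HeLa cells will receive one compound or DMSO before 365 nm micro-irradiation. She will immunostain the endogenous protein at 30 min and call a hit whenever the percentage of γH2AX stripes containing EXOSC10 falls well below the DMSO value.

Most people would start with compound against DMSO alone, as she does. But detecting a decrease requires a readable baseline, and the heavy nucleolar pool of EXOSC10 in HeLa makes even control stripes awkward to score.

She should add 40 nM actinomycin D for the last hour before irradiation. It relocates EXOSC10 to the nucleoplasm and gives better-defined stripes. The concentration matters, because enough drug to block RNA polymerase II lowers recruitment by itself, just as a hit would.

Before using the panel, she should image a DMSO chamber with and without this addition at fixed settings. The addition earns its place if DMSO alone is hard to score and the stripes improve without a gain in γH2AX. It must then go into every chamber, controls included, with 20–30 cells scored per preparation. Hits will describe compound effects in that pretreated background.

My recommendation is to approve the screen with uniform pretreatment once that check is passed, and to retain her original design if DMSO alone gives clear stripes.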